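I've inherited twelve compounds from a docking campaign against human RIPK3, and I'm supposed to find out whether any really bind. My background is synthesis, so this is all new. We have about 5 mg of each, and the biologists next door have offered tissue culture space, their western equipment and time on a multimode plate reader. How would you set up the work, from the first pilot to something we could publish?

Test binding to purified RIPK3 before doing any cell work, because most docking hits fail there.

1. Check identity, purity and solubility. Make 10 mM DMSO stocks from about 1 mg each.
2. Send all twelve for a commercial binding assay, such as KINOMEscan, at 1 and 10 µM, then get Kd values for hits. Alternatively, run ADP-Glo in house with GSK′872 as the control, 0.01% Triton to limit aggregation and a counterscreen for detection interference.
3. Have your neighbours help pilot necroptosis in HT-29 cells, using 20 ng/mL TNF, 100 nM Smac mimetic and 20 µM zVAD. Read CellTiter-Glo after overnight treatment and confirm that 3 µM GSK′872 protects.
4. Titrate hits from 0.03 to 30 µM, including unstimulated cells to reveal toxicity. RIPK3 inhibitors should reduce phospho-RIPK3 and phospho-MLKL on westerns while sparing phospho-RIPK1.
5. Show binding inside cells with NanoBRET, a tracer displacement assay, if the reader has suitable filters. A western-based thermal shift assay is cheaper but can miss real binders, including GSK′872, so don't rely on that control here or discard a hit because it gives no shift.
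6. For publication, resynthesise the best hit, make an inactive analogue, profile kinase selectivity including RIPK1 and RIPK2, and run three independent replicates.

Allow about a month for the binding answer and four to six for everything. If nothing binds, retest at 30 µM where soluble, then stop.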